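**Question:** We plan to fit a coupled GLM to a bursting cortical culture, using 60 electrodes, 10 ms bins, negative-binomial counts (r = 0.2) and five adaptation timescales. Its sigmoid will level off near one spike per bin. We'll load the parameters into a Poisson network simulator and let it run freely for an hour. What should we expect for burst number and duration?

**Best answer:** Your model feeds on its own random output, and you are changing the kind of randomness between fitting and running.

When feedback holds a system against a ceiling, fluctuations act unevenly. Upward ones add almost nothing, while downward ones can break the loop. Reducing the noise can therefore keep the system active for longer.

Here, fitted excitation supplies the feedback and the sigmoid supplies the ceiling. Negative-binomial variance is λ + λ²/r, only 1.2 times the Poisson value at a quiet mean of 0.04, but six times at a mean of 1. At that burst rate, switching samplers cuts empty bins from 70% to 37%. Runs of zeros probably collapse the active state, and you would be removing many of them.

So the extra noise seems mainly to end bursts, although it is tempting to think it starts them. With unchanged parameters, expect frequent, prolonged bursts, by an amount that isn't established. Very sparse bursting is what to expect if you refit under a Poisson likelihood.

To preserve your model, draw g from Gamma(shape 0.2, scale 5) independently for every electrode and bin, then sample Poisson(gλ). Compare the resulting burst durations, sizes, intervals and activation order with your recording.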